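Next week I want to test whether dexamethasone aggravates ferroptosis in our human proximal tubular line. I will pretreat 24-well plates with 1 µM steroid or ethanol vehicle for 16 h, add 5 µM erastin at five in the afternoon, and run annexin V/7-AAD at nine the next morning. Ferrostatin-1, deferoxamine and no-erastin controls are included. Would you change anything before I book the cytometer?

I would add an afternoon run. In at least one line of these cells, dexamethasone-pretreated cultures have more death than vehicle at 16 h of erastin but less at 24 h. Your morning sample could therefore suggest lasting harm when the comparison is about to reverse. Seed a duplicate plate with identical pretreatment and its own vehicle and control wells. Compare steroid with vehicle within each run, repeat across three independent platings, and state the direction for each hour. Book the cytometer for both nine and five.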